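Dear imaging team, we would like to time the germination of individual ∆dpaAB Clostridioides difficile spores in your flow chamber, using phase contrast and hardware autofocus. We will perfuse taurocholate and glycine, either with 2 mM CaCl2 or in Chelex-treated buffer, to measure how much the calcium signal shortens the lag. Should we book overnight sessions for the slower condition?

Focus drift is the usual overnight concern, but autofocus covers that. Before booking, consider that your baseline purges a substance to switch off just one of its effects. When several processes share a resource, their combined failure gets attributed to the one being studied. Protein biochemists meet this when shortening a binding motif also reduces its required phosphorylation, so that binding seems far weaker than it is.

Your resin could remove background calcium, and flow could wash away any that the spores supply. Long lags would then overstate the signal's contribution. Resin treatment is untested, so this remains a suspicion.

Germination does appear to need low-micromolar calcium, probably as a cofactor, far below co-germinant concentrations. Book a short pilot using untreated buffer with no added calcium, and schedule from those lags. Test depletion separately by titrating 0–50 µM EGTA under flow, since the threshold may differ from that in wells. At the lowest blocking dose, compare no addition, EGTA, equimolar CaCl2 and both, looking for rescue by calcium that does not stimulate alone.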